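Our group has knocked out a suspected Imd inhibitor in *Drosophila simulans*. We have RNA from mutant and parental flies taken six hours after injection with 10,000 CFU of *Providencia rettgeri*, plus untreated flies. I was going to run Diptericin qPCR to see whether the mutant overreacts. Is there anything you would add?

Make *Attacin D* your main target, reporting reference-normalized 2^(−ΔΔCt) against infected parental flies. In *D. melanogaster* given this challenge, it reveals inhibitor losses that Diptericins can miss completely.

Findings vary among labs and may not transfer between species, so check that disabling *pirk* raises your readout. Also confirm, if possible, that induction needs Relish but not Spätzle. Repeat that check whenever the stimulus changes, because a transcript can gain Toll input that masks inhibitors acting only on transcription driven by Relish alone.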